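Have you ever wondered, dear colleague, what cells make of our preparations? Botanists use bacteria to carry reporter genes into cotton seedlings. Nobody knows why some strains deliver better, but the stronger ones also switch on more wound genes, so a response to infection can pass for normal regulation.

Blood vessel cells given plasmid DNA often express it poorly, probably because they mount an immune defence against it. Extra DNA helps inconsistently, whereas temporarily inhibiting the defence raises expression. In both cases, preparing the cells changes what is measured.

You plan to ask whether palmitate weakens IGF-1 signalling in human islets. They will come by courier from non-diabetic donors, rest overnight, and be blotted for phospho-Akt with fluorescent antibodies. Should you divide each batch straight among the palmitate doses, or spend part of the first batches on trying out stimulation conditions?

Take the second route, for a reason the seedlings suggest: cells that have been through an ordeal may still be reacting when we test them. Isolation and transport are your equivalent of infection, and Akt activation is your muted reporter. If the controls barely respond, palmitate has nothing to reduce, and you could wrongly call it harmless.

Shipped human islets can resist insulin and IGF-1 even without donor diabetes. Persistent mTOR/S6K1 activity, possibly provoked by handling, inhibits the IRS proteins linking receptor to Akt. You can't omit isolation, so try restraining the feedback.

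Laboratories report mixed results, so check yours. Give groups of 150 islets vehicle, 100 ng/mL IGF-1, the mTOR-damping sensitizer MSDC-0160, or both, for 90 minutes at 37°C. Try 10, 20 and 50 µM sensitizer, keeping the lowest that clearly raises Thr308 and Ser473 phosphorylation with IGF-1. If ligand alone works reproducibly, use that. Otherwise, test palmitate against the restored response, and report that it was measured with sensitizer present.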